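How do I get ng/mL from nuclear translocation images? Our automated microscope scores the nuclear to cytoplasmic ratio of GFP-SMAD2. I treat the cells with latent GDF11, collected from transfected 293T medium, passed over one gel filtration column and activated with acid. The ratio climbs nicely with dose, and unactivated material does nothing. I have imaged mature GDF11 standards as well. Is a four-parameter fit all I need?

Accepted answer: That single column leaves host proteins in your sample. Some may move SMAD2 after acidification, passing both your controls.

Image subsaturating doses with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist, and make sure it abolishes a comparable standard's response. Use your fit to turn both ratios into ng/mL, then take their difference times the dilution factor. Call that GASP1-sensitive GDF11 equivalents.

Whatever survives should resemble empty-vector medium taken through the same column and acid. Also confirm blockable translocation without acid, using cells transfected with the prodomain-cleaving protease TLL2.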